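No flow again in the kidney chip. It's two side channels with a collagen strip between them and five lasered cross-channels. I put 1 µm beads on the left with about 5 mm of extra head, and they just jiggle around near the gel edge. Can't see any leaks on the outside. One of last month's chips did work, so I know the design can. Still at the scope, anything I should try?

My best bet is that the cross-channels stop just short of the gel edge. The meniscus varies between chips, so the same cut can open one and leave a skin on the next. Your 5 mm head should give obvious bead motion through open channels.

Try these in order:

1. Check the ports and side channels for bubbles, and make sure both sides are wet, with liquid in the reservoirs. Briefly draw from one left port. If beads don't sweep along that side, flush and refill it.
2. Take a reflectance or second harmonic stack at both ends of each channel. If fibers cover a mouth, recut it, overshooting 30 to 50 µm into the side channel.
3. Follow each lumen across. Dark, sharp-edged plugs are gas, which usually dissolves in degassed buffer within an hour or two. Remaining fibers can mean incomplete ablation, so make another pass at slightly higher power. But if you cast and cut on the same day, suspect closure first, since channels in fresh collagen can shut as the laser's bubbles collapse. In that case, keep the chip wet, try new cuts once the gel is about 24 hours old, and check whether last month's good chip sat longer before cutting.
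4. If everything looks open, raise the head to 10 to 20 mm for a minute. Beads crossing in a sheet along the glass mean the gel has detached and that chip is done.

If there's still nothing, cut one 30 µm channel from liquid to liquid. Flow there means the originals are undercut or collapsed, so cut the next batch in day-old gel, wider if needed, and compare the power at the objective with last month's if you logged it.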